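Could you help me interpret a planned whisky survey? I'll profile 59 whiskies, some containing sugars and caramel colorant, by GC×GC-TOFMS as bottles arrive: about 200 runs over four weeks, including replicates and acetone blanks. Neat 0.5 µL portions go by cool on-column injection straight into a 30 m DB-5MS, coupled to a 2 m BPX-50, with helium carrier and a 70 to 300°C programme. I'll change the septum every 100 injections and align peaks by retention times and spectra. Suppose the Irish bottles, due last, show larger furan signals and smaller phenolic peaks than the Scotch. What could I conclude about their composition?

Larger furan signals could reflect casks or caramel, and smaller phenolic peaks would fit unpeated malt. However, the Irish bottles will also meet the column at its dirtiest, so I would first ask whether its condition could produce that pattern.

On-column injection leaves everything nonvolatile in the column, and you have no liner or guard column to catch it. At a rough 0.2 to 2 g/L of sugars, caramel and wood extractives, each injection deposits 0.1 to 1 µg. Over the survey, that means tens of micrograms or more concentrated in a short stretch of coating, which is repeatedly wetted with aqueous sample and heated to 300°C. Acetone dissolves sugars poorly, and changing the septum removes none of the deposit.

Heated sugar residues produce furfural, hydroxymethylfurfural and related furans, while char and damaged coating adsorb polar compounds such as phenols, making their peaks tail and shrink. Both effects push towards your supposed result. Alignment can correct shifted retention times, but it cannot restore lost signal or tell where a furan came from. Rising furans in the blanks would expose the buildup, although clean blanks would not exclude phenol losses or furans formed from each sample's own sugar.

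I would store the bottles and run them in randomised order, with a pooled whisky and a phenol standard about every ten injections. Fit a deactivated guard column and trim or replace it as those checks drift. Better still, leave the sugars behind by solvent extraction or headspace SPME. If you must run bottles on arrival, rerun retained Scotch interleaved with the Irish on a restored column.

As planned, you could not conclude that the Irish whiskies contain more furans or fewer phenolics. The difference might be real, but origin is confounded with column deterioration that could produce the same result.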